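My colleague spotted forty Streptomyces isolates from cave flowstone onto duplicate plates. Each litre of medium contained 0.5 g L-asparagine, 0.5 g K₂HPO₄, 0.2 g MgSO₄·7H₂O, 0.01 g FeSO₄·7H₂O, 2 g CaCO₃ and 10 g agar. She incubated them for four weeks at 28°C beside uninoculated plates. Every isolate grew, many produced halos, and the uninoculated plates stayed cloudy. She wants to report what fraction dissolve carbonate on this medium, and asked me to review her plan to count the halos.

Most people would divide the number of isolates with halos by the number tested, and that is the right calculation here.

Such a count can badly understate dissolving capacity when every plate contains glucose. On minimal agar, glucose can suppress clearing by cave Streptomyces while the colonies grow perfectly well. I therefore read her recipe before considering her negatives. It contains asparagine, salts, carbonate and agar, with no added sugar. Suppression by added glucose cannot explain her cloudy plates, and she can finish with the data she has.

First, she should view each plate against an uninoculated one under the same lighting. Her controls stayed cloudy, so the medium did not clear merely through incubation.

Second, she should enter growth and clearing in separate columns. All forty isolates grew, so none of the missing halos reflects a failed inoculation.

Third, she should compare the duplicates, note any disagreements and state how she scored them. Each isolate counts once.

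Fourth, she should divide the number of positive isolates by forty and give both the count and the percentage. Beside that figure belong the recipe, temperature and incubation time. She should identify asparagine as the nitrogen source, since media based on ammonium salts can acidify during growth and may give different results.

Finally, she should describe the remaining isolates as showing no detectable dissolution on this minimal carbonate agar after four weeks. Some might clear another medium, but that does not affect the fraction she set out to measure. Her positives demonstrate a capacity in the laboratory. They do not establish that the organisms dissolve flowstone in the cave, or that they obtain carbon from carbonate, since agar and asparagine also contain carbon.

Her plan is sound, and she can go ahead and write it up.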